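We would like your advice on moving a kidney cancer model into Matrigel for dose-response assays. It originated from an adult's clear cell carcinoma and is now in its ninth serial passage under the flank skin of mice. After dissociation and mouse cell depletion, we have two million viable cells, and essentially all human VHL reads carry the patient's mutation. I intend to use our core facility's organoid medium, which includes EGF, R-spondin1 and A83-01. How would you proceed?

Reads like yours arise when repeated grafting has carried the cancer forward while the patient's normal cells have been lost and the stroma replaced by mouse tissue. The human cells that remain are tumour cells, so virtually no wild-type VHL is left to sequence.

The medium would concern me with a fresh nephrectomy sample. That contains normal renal epithelium, which benefits from R-spondin1 and A83-01 and can crowd out the cancer, so one omits that pair while still supplying EGF. Your serial flank graft supplies no normal kidney cells from either species. Go ahead with the facility's medium.

Set about 20,000 cells in each 40 µL dome, using more than 75% Matrigel, and add 10 µM Y-27632 for the first seven days. Freeze the cells you do not plate. Plan on splitting 1:2 to 1:3 about every two to three weeks. Authenticate the established line against the graft as you normally would, then keep the medium constant across all drug doses and vehicle controls.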